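A plant biologist would naturally assume that an inhibitor should be present from the start of culture. However, Arabidopsis embryos placed directly on the auxin synthesis inhibitor yucasin can all die, for unexplained reasons, mimicking a developmental block. A day of culture without it lets them survive to be tested.

Brain imaging has a comparable habit, which is to allow three weeks for an injected indicator gene to be expressed. Cerebellar interneurons making the calcium sensor D3cpv can degenerate before that wait ends, again from an unknown cause. In each case, an ordinary protocol exceeds what particular cells can endure, and later measurements inherit the damage.

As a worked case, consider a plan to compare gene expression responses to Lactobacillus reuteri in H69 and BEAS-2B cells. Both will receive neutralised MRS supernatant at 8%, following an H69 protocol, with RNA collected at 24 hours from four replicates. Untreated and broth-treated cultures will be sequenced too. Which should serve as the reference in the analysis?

Either choice presumes that a dose suited to one line leaves the other functioning. Where that fails, the measurement describes injured survivors. The 8% dose corresponds to the customary wait, and BEAS-2B to the short-lived interneurons. Against untreated cells, broth injury would appear as an airway-specific response to bacteria, much as dead embryos suggest a hormone requirement. Against broth, the analysis would compare two damaged populations and could miss the normal response.

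Here the remedy lies in dilution more than timing. MRS alone can halve the MTT viability signal of BEAS-2B at about 3% in 24 hours, a tenth of the concentration needed for H69. Before collecting RNA, titrate pH-matched broth on both lines in twofold steps from 4% to 0.0625%, using the intended medium, density and duration. Select one dose that leaves both about 90% viable, and use each line's broth-treated cultures at that dose as its reference.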